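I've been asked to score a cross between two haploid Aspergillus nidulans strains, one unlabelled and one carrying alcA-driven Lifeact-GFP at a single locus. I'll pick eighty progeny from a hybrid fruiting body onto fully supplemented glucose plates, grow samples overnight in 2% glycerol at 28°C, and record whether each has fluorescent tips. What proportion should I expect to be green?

An actin-binding label in living cells makes me stop, since a probe can change whatever it attaches to. It will here: glycerol allows enough Lifeact expression to slow cable elongation about sixfold. If I wanted rates, I'd lower the dose with 2% threonine plus 0.01% glucose.

But for that distortion to mislead me, my answer would have to depend on how cables behave. I'm recording only whether the construct was inherited, and a slow, overlong cable is still green. Nor can the medium skew which progeny I get, because they will have been picked before they meet glycerol.

One locus in a haploid cross segregates 1:1. I'll screen on glycerol as planned and expect about forty of the eighty to fluoresce.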